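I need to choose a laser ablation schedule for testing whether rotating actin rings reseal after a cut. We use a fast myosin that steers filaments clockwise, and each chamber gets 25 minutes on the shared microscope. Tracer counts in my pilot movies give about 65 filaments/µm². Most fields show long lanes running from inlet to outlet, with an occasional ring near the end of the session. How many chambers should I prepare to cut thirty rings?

Fix the ring yield before budgeting chambers. Your surface is crowded enough to delay and suppress rings, apparently because packed filaments cannot curve out of the lanes set by perfusion. Dilute to about 15 filaments/µm², bind without ATP, wash, and then start the motors. Expect mature rings in roughly ten minutes, leaving fifteen for cutting and recovery. That density is only a starting point for your motor, so count usable rings in one new pilot. Divide thirty by the number you can cut and follow per session.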